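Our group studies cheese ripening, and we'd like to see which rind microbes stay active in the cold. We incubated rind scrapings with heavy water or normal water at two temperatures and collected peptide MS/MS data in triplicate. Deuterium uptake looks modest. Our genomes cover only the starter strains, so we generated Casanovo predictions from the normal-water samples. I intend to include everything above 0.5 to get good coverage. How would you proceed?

I would raise that threshold to 0.99 before building anything. At 0.5 you admit many slightly wrong sequences weighing exactly what a real peptide weighs. Having been tailored to your spectra, they can defeat the real sequence without alerting the decoy test. You could throw those hits out later, but the correct answers would stay lost. A generous database can therefore give you less coverage than a strict one.

Combine the predictions above 0.99 from all normal-water runs, turn off enzymatic cleavage, and search every sample at 1% false discovery. Use MetaProSIP to measure deuterium incorporation.

Then start over at, say, 0.9, 0.95 and 0.995, since the best value has been explored in few communities and yours may differ. Each needs a new search so that spectra can switch sequences. For each, count the labeled peptides found in two or more samples that match proteins from likely rind organisms, and take the winner.

Compare temperatures using taxa backed by three replicated peptides, and don't read a scarce organism's absence as inactivity.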